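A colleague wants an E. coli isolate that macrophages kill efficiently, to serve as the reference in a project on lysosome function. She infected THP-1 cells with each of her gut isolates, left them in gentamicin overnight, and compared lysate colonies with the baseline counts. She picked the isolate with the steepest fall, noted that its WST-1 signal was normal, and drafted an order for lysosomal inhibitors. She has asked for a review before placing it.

The order should wait, because the chosen isolate may simply be the one that leaves macrophages most often. Gentamicin would then be doing some of the killing she intends to attribute to lysosomes. WST-1 averages over the monolayer and can overlook individual dying cells discharging live bacteria.

She should repeat the selection with the last two hours free of antibiotic. This means washing at least twice, plating the final wash as a carryover control, and later plating both the complete supernatant (S) and the matching lysate (L). She can then compare retention, L divided by baseline, with release, S/(S+L).

Each candidate also needs a growth check in that medium, since extracellular division would masquerade as release. Microscopy or timed colony counts from macrophage-free supernatant will serve, whereas optical density may miss the earliest divisions. Any multiplication within the window calls for a shorter one.

A defensible reference combines low retention with low release at several harvests. If her current choice releases heavily, these data do not establish that macrophages kill it efficiently.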